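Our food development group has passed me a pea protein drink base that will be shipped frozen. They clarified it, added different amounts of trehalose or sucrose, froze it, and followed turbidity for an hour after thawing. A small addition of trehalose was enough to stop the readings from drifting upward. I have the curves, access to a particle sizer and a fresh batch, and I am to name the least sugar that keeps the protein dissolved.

These curves begin after the freezer has done its work. Big particles dominate turbidity, so if trehalose only stops them enlarging, the reading could sit still with most of the protein out of solution. I do not yet know whether any was saved.

The deciding measurement is how much spins out. I will freeze the base with each sugar from below 1 mM to hundreds of millimolar, thaw it, and centrifuge everything alike. Loss is 1 − A/A₀, with A the supernatant's protein absorbance and A₀ that of never-frozen base. I want the smallest dose with no loss, even if that reverses the ranking of the sugars. I will note the speed and time, because a gentle spin can leave aggregates suspended.

I will also size the particles immediately after thawing. An unchanging micron-sized population would mean that clumps had already formed, and a number-weighted plot could hide it. The evidence on doses comes mostly from dilute purified enzyme, so I must establish ours in the real drink under shipping conditions.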